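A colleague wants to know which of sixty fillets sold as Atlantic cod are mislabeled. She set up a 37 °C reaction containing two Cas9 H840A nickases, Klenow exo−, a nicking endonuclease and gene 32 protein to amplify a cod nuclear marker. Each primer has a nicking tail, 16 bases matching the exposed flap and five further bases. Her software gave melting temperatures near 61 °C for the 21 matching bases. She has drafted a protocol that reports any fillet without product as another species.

These primers could make real cod look mislabeled. Cas9 apparently remains on the DNA and halts Klenow arriving from the other site. Each first-round strand therefore lacks the opposite flap sequence and offers the second primer only five bases to pair with, in a mixture where gene 32 protein further destabilizes duplexes. The 61 °C melting temperature (Tm) counts 16 bases that have no partner at this step. Copying may start, but it is unlikely to become exponential.

I recommend the following revision, in which the third step matters most.

1. Confirm that the guides lie on opposite strands, 100–250 bp apart, with outward-facing PAMs. If one base distinguishes cod from a substitute, put it at a required PAM base or the protospacer base adjoining the PAM.
2. Keep the 5′ nicking tail and the segment complementary to flap positions 16 to 1, where 1 is farthest from the PAM. A Tm of 40–56 °C is adequate here.
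3. Continue along the same strand past position 1 until the added bases, entered alone in a nearest-neighbor calculator, exceed 50 °C. Expect to need 15–25 bases.
4. Sketch each first-round strand ending at the inner edge of the opposite protospacer, and verify that the other primer's pairing still clears that threshold.
5. Preincubate DNA with guide-loaded Cas9 for 15 minutes. Amplify for 90 minutes with 50 nM of each primer and 8 µM gene 32 protein, four times the usual 2 µM because the DNA is genomic.
6. Detect the amplicon's middle with capture and reporter probes, since primer dimers increase at low input. A reaction without Cas9 should give no specific product. Two gel bands about 20 bp apart can be correct.

The roadblock is inferred and the threshold empirical, so confirm detection of authenticated cod before interpreting negatives. Performance on heavily degraded DNA is unknown, so leave such fillets unresolved.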